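Dear student,

Light from a muscle oxygen sensor must cross the fat under the skin. Readings at two detector spacings can agree closely while both understate the fall in oxygen during exercise, probably because both include that fat.

Likewise, antibodies from different suppliers can pick out the same wrong protein on a blot, probably because they recognise overlapping regions and so share a cross-reaction. In either case, apparent confirmation probably comes from meeting one weakness twice.

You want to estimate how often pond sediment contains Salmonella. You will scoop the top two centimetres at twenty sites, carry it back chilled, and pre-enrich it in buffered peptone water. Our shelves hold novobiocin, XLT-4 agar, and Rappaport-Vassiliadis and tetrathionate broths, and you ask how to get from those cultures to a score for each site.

The obvious route uses both broths, but tests that cross the same obstacle can fail together. Selective enrichment is your layer of fat, and cells lost there would make contaminated sites look clean.

With surface-water swabs, both broths can miss Salmonella that direct plating recovers, possibly because the cells are stressed. For sediment this is only a suspicion, so check it. Alongside the broths, streak every pre-enrichment onto XLT-4, incubate at 37°C, and read at 24 and 48 hours. Confirm suspects by PCR. Isolates found only on direct plates would show that two negative broths are insufficient here too. Sediment flora may overgrow those plates, so record any such plate as unreadable, and count a positive from any route.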